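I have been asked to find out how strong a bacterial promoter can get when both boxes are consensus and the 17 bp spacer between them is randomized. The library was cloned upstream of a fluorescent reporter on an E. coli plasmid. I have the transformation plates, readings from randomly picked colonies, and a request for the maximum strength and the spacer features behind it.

My colonies are only the variants that cells tolerated. Promoters this close to optimal may mostly vanish during cloning, even with weak translation, leaving a false ceiling and an excess of dampening motifs. I will build suboptimal-spacer and promoterless libraries alongside this one, in replicate, with matched DNA and competent cells. Then I will divide library yield by control yield and sequence several dozen clones from each. Losses in this construct are unknown, but a deficit beyond replicate variation, or skewed composition, would make my maximum only a lower bound.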